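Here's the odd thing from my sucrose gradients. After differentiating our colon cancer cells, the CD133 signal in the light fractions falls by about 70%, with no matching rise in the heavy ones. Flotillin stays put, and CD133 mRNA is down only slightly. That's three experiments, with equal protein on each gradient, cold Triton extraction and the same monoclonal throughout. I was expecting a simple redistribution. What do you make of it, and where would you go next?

I suspect you're losing the epitope. Common CD133 monoclonals such as AC133 are sensitive to glycosylation or folding, and their signal can fall with differentiation while the protein remains. Real loss through degradation or shedding comes next.

- First, blot whole-cell SDS lysates, leftover fractions and any pellet with both your monoclonal and an antibody to the cytoplasmic C-terminus. If only the monoclonal signal falls, it's the epitope, so switch antibodies. Comparing mobility with and without PNGase F can reveal altered glycans.
- If both fall in whole lysate, check a 100,000 g pellet of the medium for shed vesicles, and try 100 nM bafilomycin for six hours to test lysosomal turnover.
- If neither falls in whole lysate, look for CD133 in the clearing spin or gradient pellet, where redistribution could be hiding.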